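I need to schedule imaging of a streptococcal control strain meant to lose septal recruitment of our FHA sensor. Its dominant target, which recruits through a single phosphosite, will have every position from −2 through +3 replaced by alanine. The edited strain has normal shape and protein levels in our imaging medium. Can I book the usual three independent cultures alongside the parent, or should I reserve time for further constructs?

Misshapen cells would ordinarily be my concern, but this strain looks normal in the medium we will use.

I am editing a short motif to release a whole protein's partner, which can fail when other surfaces or a generous supply of sites sustain binding. That is probably why an FHA sensor stays on its target after the residues around the phosphothreonine are exchanged.

However, both explanations concern a site that is still phosphorylated. My run of alanines includes position zero, the threonine itself. There will be no phosphate for a second contact to reinforce, however abundant the protein is.

Changing the flanking residues may not release this sensor, but removing the dominant target's phosphothreonine abolishes its localization, even while other septal proteins remain phosphorylated. I will book three independent cultures per strain, image them with matched settings, and compare septal enrichment as usual.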